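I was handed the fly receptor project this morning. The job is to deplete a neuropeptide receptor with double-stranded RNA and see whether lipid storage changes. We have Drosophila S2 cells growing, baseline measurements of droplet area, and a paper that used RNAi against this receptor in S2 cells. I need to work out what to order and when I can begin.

First I need evidence that these cells make the receptor. A published knockdown can hide a barely detectable starting level, and targeting an absent transcript tells me nothing. I'll pull untreated S2 samples from several unrelated RNA-seq studies and calculate 1,000,000 × receptor value / protein-coding total. If that stays below roughly one part per million while modestly expressed genes are well detected, I'll trust the agreement over the paper and find an expressing line. Stocks differ, so I'll check ours by qPCR too. RNAi waits until expression is clear.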